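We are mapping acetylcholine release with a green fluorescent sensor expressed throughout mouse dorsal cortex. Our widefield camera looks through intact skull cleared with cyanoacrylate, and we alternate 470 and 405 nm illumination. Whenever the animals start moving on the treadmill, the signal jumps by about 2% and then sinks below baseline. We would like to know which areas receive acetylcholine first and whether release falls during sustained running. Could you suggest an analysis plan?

Image mice expressing plain GFP under the same conditions before you map any latencies. Blood absorbs the excitation and emission light of any green sensor. Through cleared skull, running onset can make GFP alone brighten quickly and then dim slowly, and blood signals can reach a few percent, as large as yours. Your violet channel cannot be trusted to remove this, because absorption and penetration depend on wavelength.

1. Match the controls for surgery, expression pattern, optics and running speed.
2. Calculate (F − F0)/F0 against resting fluorescence, applying identical corrections to both groups.
3. Inspect early and late GFP responses in each area. Whatever survives correction estimates your artifact.
4. Subtract the GFP average from the sensor average, bootstrapping mice and then onsets. Brightness differs between groups, so accept only clear excesses as release.

If possible, replace the bone with glass. Expect that to remove most of the fast artifact but leave the slow dimming, so the question about sustained running still needs GFP. The evidence for this is limited, and your controls will show how well it holds on your rig.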